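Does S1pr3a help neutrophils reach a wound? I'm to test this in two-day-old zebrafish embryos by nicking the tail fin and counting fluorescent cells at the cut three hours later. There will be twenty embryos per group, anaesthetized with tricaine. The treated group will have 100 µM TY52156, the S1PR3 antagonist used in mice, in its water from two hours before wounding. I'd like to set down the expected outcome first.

I want to write "fewer neutrophils if S1pr3a matters", but that treats two species' proteins as interchangeable because they share a name. The name records ancestry, and doesn't guarantee that a synthetic ligand will prefer the same family member in both. Changes in the receptors, or in how much drug reaches them, are probably enough to upset that preference.

For this compound there is a particular fact to go on. At 100 µM in zebrafish embryos, it rescues overexpression of S1pr1, and not of S1pr3a. A lower count would thus point first to S1pr1, while an unchanged count would leave my question open. I can't predict which I'd get, but I'd have misread either one.

Swapping by catalogue won't help. VPC23019 at 50 µM does appear to reach S1pr3a, but also S1pr1, S1pr2 and S1pr5a, and 50 µM JTE013 shows no rescue even of its supposed target, S1pr2.

I'll let rescue in the fish decide. I need four sets of embryos injected at the one-cell stage, with 300 pg of s1pr3a mRNA, 300 pg of s1pr5a, 150–300 pg of s1pr1 or 20 pg of s1pr2. I'll expose them to candidate antagonists or vehicle from 5.5 to 24 hours and compare the proportions affected. Unless something rescues s1pr3a alone, I'll do the wounding in transient s1pr3a knockouts.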